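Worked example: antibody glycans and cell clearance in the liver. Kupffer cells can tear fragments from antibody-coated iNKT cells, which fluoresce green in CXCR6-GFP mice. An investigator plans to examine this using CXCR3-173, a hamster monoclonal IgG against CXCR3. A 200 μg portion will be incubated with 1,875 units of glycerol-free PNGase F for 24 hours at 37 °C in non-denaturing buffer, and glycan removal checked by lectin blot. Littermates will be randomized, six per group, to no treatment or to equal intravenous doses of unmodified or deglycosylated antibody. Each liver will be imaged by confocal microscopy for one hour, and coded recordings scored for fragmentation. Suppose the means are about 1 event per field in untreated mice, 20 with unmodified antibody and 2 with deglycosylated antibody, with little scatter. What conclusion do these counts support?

The counts support the conclusion that this antibody needs its N-linked glycans to drive efficient fragmentation of iNKT cells in the liver. Unmodified antibody adds 19 events per field above background and deglycosylated antibody adds only 1, a reduction of about 95%. With six randomized mice per group, coded scoring and little scatter, that difference is convincing.

Might the day at 37 °C simply have ruined the antibody? It would have to destroy most of the binding activity, and IgG ordinarily tolerates such an incubation in non-denaturing buffer. Removing the conserved Fc glycan also generally preserves antigen binding, and circulating antibody should remain plentiful over a one-hour recording. The lectin blot checks that the intended change took place.

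What glycan removal does impair strongly is binding to Fcγ receptors and complement C1q. The natural reading is therefore that Kupffer cells attack coated iNKT cells through glycan-dependent Fc effector function. Identifying the particular receptor would be a separate experiment.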